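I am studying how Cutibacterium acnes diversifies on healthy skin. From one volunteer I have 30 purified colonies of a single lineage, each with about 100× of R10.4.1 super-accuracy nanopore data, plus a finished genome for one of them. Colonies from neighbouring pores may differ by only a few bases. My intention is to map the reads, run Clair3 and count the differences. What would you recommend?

Start with mapping, but run PACU alongside Clair3. Under `--haploid_precise`, genuine SNPs misread as heterozygous vanish, sometimes from every carrier, so revisiting Clair3's positions is insufficient. Allowing all heterozygous calls creates more mistakes than it cures. Instead, filter each caller's output, combine their positions and tally bases there in all 30 colonies. Use N unless both strands clearly favour one base. Leave repeats unmasked where mapping is unique and depth normal. Performance varies by organism, so test mapping and assembly against some Illumina data, and confirm marginal groupings with polished assemblies.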